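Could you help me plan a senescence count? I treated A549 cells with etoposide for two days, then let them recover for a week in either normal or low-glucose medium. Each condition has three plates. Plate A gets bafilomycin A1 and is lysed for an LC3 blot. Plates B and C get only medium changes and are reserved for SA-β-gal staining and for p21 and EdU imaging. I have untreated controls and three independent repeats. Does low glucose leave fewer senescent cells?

Use the standard SA-β-gal count, supported by your arrest markers.

The stain becomes unreliable when the cells being scored have been exposed to bafilomycin. It depends on a lysosomal enzyme, and a day of exposure can leave cells nearly unstained a week later although they otherwise look senescent. Your bafilomycin goes only into plate A, which becomes lysate. The cells you will score never meet it, so you can proceed normally.

1. Keep the cultures subconfluent, including the untreated controls, because crowding can itself turn cells blue.
2. Rinse plate B with PBS and fix it for about five minutes in 2% formaldehyde and 0.2% glutaraldehyde.
3. Wash, add fresh X-gal staining solution at pH 6.0, and incubate overnight at 37 °C without added CO2. Use the same solution and incubation time for every condition.
4. Code the wells and score at least 200 cells in each, using randomly chosen fields. Divide blue cells by all cells scored.
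5. Estimate total cells per well from a nuclear counterstain, and multiply by the blue fraction to obtain positive cells per well.
6. Label plate C with EdU for its last 24 hours, then fix and stain for EdU and p21. Check that conditions rich in blue cells are also rich in enlarged, p21-positive, EdU-negative cells.
7. Compare the two media within each repeat, treating the three repeats as your replicates.

Pay most attention to step 5. Low glucose may slow the growth of cells that escaped arrest, which would change the blue percentage even if the number of senescent cells stayed the same. Report both percentage and number. If positive cells per well fall and plate C agrees, you can conclude that low glucose leaves fewer senescent cells at this time point.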